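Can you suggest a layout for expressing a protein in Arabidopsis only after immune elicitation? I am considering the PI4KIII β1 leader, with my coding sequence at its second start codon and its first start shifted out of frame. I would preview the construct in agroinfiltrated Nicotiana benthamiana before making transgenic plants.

Add two things to your frameshift together: a strong Kozak context immediately before the first start, and five histidine codons between the starts. With one frameshifting thymine and the native bases, the gap totals 19 nucleotides. Leave the leader full length.

The frameshift alone gives expression without elicitor, and adding only context or only spacing leaves some behind. The combination is tight and still inducible in stable Arabidopsis. Your infiltrated leaves may retain a little resting protein, so choose lines by comparing mock and elicited tissue from the stable plants.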